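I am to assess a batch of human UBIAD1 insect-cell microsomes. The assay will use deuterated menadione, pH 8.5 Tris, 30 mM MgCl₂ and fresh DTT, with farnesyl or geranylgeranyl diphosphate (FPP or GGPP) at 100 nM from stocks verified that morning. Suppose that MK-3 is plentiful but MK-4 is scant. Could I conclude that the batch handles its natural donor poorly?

Degraded GGPP would be most people's guess, but same-day verification excludes it.

I would really be using one substrate as the positive control for another. That vouches for the conditions only if both reactions want the same ones. Otherwise, whatever makes the control look healthy may be holding down the test.

At 30 mM, magnesium can do exactly this, and I might discard good microsomes. In this system it stimulates the FPP reaction, and the geranyl one too, while suppressing MK-4 formation, which is strongest with none added. The pattern doesn't hold in every lab, so I can't yet blame either batch or buffer.

I'll assay each donor at 0, 0.1, 1, 10 and 30 mM added MgCl₂, keeping DTT at 1 mM, and verify the pH optimum. If the buffer is responsible, MK-4 should recover as magnesium is withdrawn, while MK-3 drops. I'll judge the batch with each donor at its own best concentration of magnesium.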